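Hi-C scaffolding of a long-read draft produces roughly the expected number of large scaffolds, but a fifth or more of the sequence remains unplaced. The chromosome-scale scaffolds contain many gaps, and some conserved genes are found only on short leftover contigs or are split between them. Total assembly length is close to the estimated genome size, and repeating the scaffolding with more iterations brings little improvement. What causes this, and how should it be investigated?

The likeliest cause is a fragmented draft. Short contigs carry too few Hi-C contacts to place confidently, and more iterations cannot repair genes split between them. Retained haplotigs, repeats or a weak library can contribute, even when total length looks right.

I'd investigate in this order:

1. Compare placed and unplaced contig lengths, and map long reads to the split genes. Short leftovers with reads spanning their breaks implicate the assembly. Reassemble with Flye or NextDenovo for noisy reads, or hifiasm for HiFi. For a wtdbg2 draft from noisy Nanopore reads, also try both ordinary and homopolymer-compressed k-mers, as the runs can break in different places. If they recover different BUSCO genes or span each other's breaks, combine them with quickmerge, keeping the result only if completeness and contiguity improve without appreciable duplication or misjoins.
2. Check the leftovers' depth and similarity to placed sequence. Half depth and a matching placed copy suggest haplotigs, which purge_dups can remove. High depth suggests repeats, which may remain unplaceable. Screen contigs with unusual composition for contamination.
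3. Check Hi-C duplicates, unique mapping and long-range contacts. Weak signal even on large contigs calls for more sequencing if the library is complex, or a new library if it isn't.
4. Inspect the map in Juicebox. If leftovers have clear contacts with one chromosome, check the length cutoff and enzyme setting, and try YaHS.

After improving the contigs, remap the Hi-C reads and scaffold afresh. If reassembly doesn't help, try long-read gap filling with verified joins, then longer or more accurate reads.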